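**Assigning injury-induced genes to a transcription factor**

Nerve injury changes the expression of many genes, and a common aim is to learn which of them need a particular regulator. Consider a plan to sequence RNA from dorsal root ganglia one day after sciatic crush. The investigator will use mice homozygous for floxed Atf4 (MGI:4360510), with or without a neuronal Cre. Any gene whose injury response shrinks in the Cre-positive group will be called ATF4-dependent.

This subtraction reveals targets only if the reference mice make ATF4. With this allele, that cannot be taken for granted. One colony's homozygotes are known to lack detectable ATF4 in crushed-side ganglia without Cre, so true targets would be blunted in both groups and drop off the list.

Familiar transcripts can give false comfort. Deficient ganglia still induce Ddit3 and Ppp1r15a, although their induction of Chac1 and Eif4ebp1 is reduced.

The investigator should therefore start by assuming deficiency and measuring the protein. About three Cre-negative homozygotes and three wild-type littermates are enough. Ganglia are blotted without injury and 24 hours after crush, with p-c-Jun confirming the injury response. A distinct ATF4 band in injured wild types shows that the assay works.

If homozygotes equal wild types and lose the band with Cre, the planned subtraction stands. If they fall short, a neuron-specific map requires knockdown or a validated allele. For this project, the blot comes before library preparation, and true wild types go into the sequencing design.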